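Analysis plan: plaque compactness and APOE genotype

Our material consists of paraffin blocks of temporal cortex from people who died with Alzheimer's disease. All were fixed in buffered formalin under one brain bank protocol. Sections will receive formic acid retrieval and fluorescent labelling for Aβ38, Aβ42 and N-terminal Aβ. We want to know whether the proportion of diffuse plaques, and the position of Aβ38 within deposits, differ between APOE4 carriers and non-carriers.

How well a plaque survives fixation and retrieval depends on the tissue it comes from. In APP knock-in mice, paraformaldehyde followed by formic acid can produce diffuse outlines and smeared or missing Aβ38, possibly because rapidly formed deposits are weakly fixed. Work on those animals calls for Bouin's or Davidson's fluid and a comparison of fixatives. Every block here is human, and human plaques tolerate routine formalin and formic acid. We will use the standard procedure on the existing blocks.

We will cut sections at about 6 µm, dewax them and apply the same formic acid treatment throughout. One section per donor will receive the N-terminal antibody, and its neighbour will be double-labelled for Aβ38 and Aβ42. Carriers and non-carriers will share staining batches and imaging settings.

A reader blind to genotype will classify plaques and record Aβ38 location using criteria set in advance. We will compare the groups with the donor as the unit of analysis, allowing for age and disease stage. Diffuse plaques will be scored as real features of the tissue.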